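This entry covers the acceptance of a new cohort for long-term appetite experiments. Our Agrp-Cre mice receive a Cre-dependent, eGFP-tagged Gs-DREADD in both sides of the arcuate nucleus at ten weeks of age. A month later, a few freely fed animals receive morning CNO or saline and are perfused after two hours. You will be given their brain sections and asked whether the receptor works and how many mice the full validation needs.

1. Stain for phosphorylated CREB (pCREB) and eGFP. In these neurons, Gs can raise pCREB and sustain feeding for days without detectably inducing c-fos. Gq gives the reverse staining pattern.
2. Compare treatments using each mouse's percentage of eGFP cells containing pCREB, since an increase indicates signalling.
3. Allocate 16(σ/Δ)² + 1 mice per group for 80% power, where Δ is the pCREB difference and σ the between-mouse standard deviation.
4. Record c-fos too, because the evidence is thin, but never reject animals for lacking it.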